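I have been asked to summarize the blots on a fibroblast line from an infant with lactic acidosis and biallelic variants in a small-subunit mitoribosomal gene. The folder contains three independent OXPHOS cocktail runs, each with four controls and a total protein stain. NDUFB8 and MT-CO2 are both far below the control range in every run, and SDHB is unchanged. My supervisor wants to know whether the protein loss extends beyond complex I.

With this genotype, I would hesitate if MT-CO2 looked normal, since that band can persist in mitoribosomal disease while complex IV fails. I would then need COX4 and enzyme activity before calling the complex spared. Here, though, MT-CO2 is reproducibly low, so there is no reassuring band to mislead me. A decrease is informative, and I can read it as usual without another marker. I will normalize to total protein, plot the values against the controls and report reduced abundance of complexes I and IV.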